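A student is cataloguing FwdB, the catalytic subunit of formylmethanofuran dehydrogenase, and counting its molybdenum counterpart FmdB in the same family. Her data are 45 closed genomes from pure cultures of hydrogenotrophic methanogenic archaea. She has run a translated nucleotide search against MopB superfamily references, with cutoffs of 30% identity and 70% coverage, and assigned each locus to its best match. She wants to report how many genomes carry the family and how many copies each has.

A similarity score reflects the whole protein and barely registers the loss of one metal ligand. That matters when the searched genomes contain relatives that kept an enzyme's fold but lost its cofactor.

**Question 1. When would a search like hers overcount FwdB?**

It would do so when the data include bacteria carrying FhcB, a cofactor-less scaffold known from methylotrophs. FhcB can be assigned to FwdB even when both are among the references, just as complex I NuoG can be assigned to formate dehydrogenase. With a mixed community, she would translate full genes with selenocysteine preserved, align every hit, and retain those with cysteine or selenocysteine at the metal-ligand position. She would mark ambiguous sequences unresolved, check a tree and neighboring genes, and recount.

**Question 2. Is that source of error present here?**

No. Her sequences are closed genomes of pure methanogenic archaea. These organisms use the catalytic enzyme to reduce carbon dioxide in the first step of methanogenesis, whereas the FhcB scaffold belongs to a bacterial complex. There are also no misbinned bacterial contigs to bring it in. A screen to separate FhcB from FwdB has nothing to remove, so she can use her family assignments.

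**Question 3. How should she finish the analysis?**

She should first merge overlapping matches so that each locus counts once, including any gene that spans a selenocysteine codon. Next, she should list the loci in each genome to obtain copy numbers. Prevalence is then the number of genomes with at least one locus divided by 45, so a genome with several copies still counts as one carrier. Finally, she should state her references and cutoffs and describe the result as gene content. Which copies are expressed under a given growth condition is a separate experimental question.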